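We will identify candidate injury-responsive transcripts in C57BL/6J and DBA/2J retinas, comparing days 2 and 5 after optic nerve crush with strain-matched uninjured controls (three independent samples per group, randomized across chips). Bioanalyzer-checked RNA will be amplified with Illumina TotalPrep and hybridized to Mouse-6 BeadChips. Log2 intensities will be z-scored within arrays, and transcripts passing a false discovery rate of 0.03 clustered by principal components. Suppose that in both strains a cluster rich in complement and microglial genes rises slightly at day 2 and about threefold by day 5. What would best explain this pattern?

I'll trace the signal from the tissue onward. Crush injures ganglion cell axons, and the cell bodies begin dying over the following days. Microglia respond by activating, multiplying and producing complement components such as C1q. A small rise at day 2 and a larger one at day 5 fits that sequence.

Could these transcripts merely look enriched because ganglion cell RNA is lost? A threefold rise would require about two-thirds of retinal RNA to disappear, whereas ganglion cells make up only around 1% of retinal cells, so I can dismiss that.

Next come amplification and scaling. Amplification favours some transcripts, but similarly across intact samples, so that largely cancels. Within-array z-scoring could mislead if the whole distribution shifted, but photoreceptors and other surviving cells keep it stable. Neither should selectively raise an immune cluster on this schedule in both strains across randomized chips.

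My best explanation is a real innate immune response to ganglion cell injury, dominated by reactive microglia and local complement expression, and shared by both strains. Whole-retina RNA combines more expression per cell with more cells, possibly including recruited macrophages, so Iba1 staining with C1qa in situ hybridization would help apportion those contributions.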